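To someone dating an evolutionary tree, it seems safe to choose the root first, by regressing genetic distance on sampling date. But regression can misplace it. With that root frozen, branch durations are forced into conflict with their mutation counts, and checks fail even though the clock model is right.

Someone comparing gene-knockdown screens of unequal length may similarly decree that log abundance changes are proportional to generations. If they are not, possibly because some cells escape knockdown, reproducible but false differences between conditions result. Both analysts have transferred an assumption's error into their answers.

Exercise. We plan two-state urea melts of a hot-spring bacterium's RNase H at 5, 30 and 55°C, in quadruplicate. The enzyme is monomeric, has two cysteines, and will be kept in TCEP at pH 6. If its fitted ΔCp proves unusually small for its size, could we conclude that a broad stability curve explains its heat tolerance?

Solution. Two-state behaviour is stipulated, just as the root and proportionality were, so its error would enter ΔCp. Unlike the tree, this fit cannot even fail a check, having three parameters for three temperatures. A spuriously high cold point would pass for evolutionary adaptation. The conclusion must wait.

Wild-type E. coli RNase H supplies a precedent, though no proof for this enzyme. Its apparent ΔG flattens below 15°C, depressing ΔCp. The unexplained effect resists reducing agent, depends on one cysteine, and is missing from the cysteine-free variant. Therefore measure the intact hot-spring enzyme in duplicate at 5, 10, 15, 25, 35, 45 and 55°C. Refit with successively higher cutoffs, since 15°C need not apply. Exclude any cold range lying systematically off the warmer extrapolation beyond uncertainty, and interpret a small ΔCp only if it stays small.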